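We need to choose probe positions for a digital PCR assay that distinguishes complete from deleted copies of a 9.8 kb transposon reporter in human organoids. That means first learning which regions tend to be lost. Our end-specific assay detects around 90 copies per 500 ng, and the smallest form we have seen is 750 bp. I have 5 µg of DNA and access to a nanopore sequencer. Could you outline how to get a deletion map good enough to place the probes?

Your map must include long forms with small deletions, because your probes could otherwise score them as complete. You can usually retain these alongside short forms by amplifying in brief, purified rounds. One continuous PCR may yield too little, while size fractionation sacrifices scarce DNA. The apparent case for fractionating comes from compounding assumed efficiencies, which predicts far more short-product dominance than you should expect here.

1. Set up six independent 50 µl LongAmp Taq reactions, each containing 500 ng. Run six cycles with outer primers and clean with 1.0× beads.
2. Run two cycles with nested primers bearing unique molecular identifiers (UMIs) and universal tails. Clean with 0.9× beads in a buffer favoring fragments above 1.5–2 kb.
3. Put all the tagged product through ten cycles with universal primers, allowing ten minutes at 65°C for extension.
4. Clean with 1.0× beads, recover in 30 µl, and add 10 µl to fresh mix. Repeat to reach four rounds in total. This matters most, so do not combine rounds.
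5. Check for multiple bands from 750 bp to full length, remembering that brightness reflects mass. Calculate ligation input as fmol ≈ 1,515 × ng / mean length in bp.
6. Sequence with filters that admit your smallest form. Group by UMI pair, drop chimeric pairings, and seek about 15 reads per consensus.
7. Merge sequences of similar size above 99.5% identity, since pre-amplification gives each original several UMIs. Only appearances in separate reactions count as additional copies.
8. Use leftover DNA for a small limiting-dilution comparison, as the schedule has had little validation. Fractionate only if long products prove absent.
9. Align the distinct forms and choose probe sites so that as many deleted forms as possible lack at least one.

Expect to recover roughly a tenth of the input, or several dozen copies. Rare deletions and forms with altered primer sites can escape, and limiting dilution also misses some long templates, so treat the frequencies as approximate.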